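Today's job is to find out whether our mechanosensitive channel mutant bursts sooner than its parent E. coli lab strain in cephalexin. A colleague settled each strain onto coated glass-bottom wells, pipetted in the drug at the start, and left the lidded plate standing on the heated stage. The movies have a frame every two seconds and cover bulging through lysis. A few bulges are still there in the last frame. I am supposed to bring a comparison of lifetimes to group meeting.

Do those lingering bulges need special handling? Under perfusion I would wonder, since moving medium can tear bulges loose, halting their growth and prolonging their survival. I would then need a flow-only control and a separate detachment category. But both strains bulged in standing liquid, so that cause is absent.

I will compare the strains directly, timing each bulge from a radius of 0.2 μm to rupture and censoring any that remain or leave view. Survival curves, a log-rank test and bootstrap intervals will do for the meeting.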